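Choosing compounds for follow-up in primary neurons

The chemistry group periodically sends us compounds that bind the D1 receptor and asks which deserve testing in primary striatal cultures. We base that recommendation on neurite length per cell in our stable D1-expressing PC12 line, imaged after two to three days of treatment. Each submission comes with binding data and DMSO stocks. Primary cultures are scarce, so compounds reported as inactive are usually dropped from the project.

Keep the cells from stimulating themselves, using an antagonist during growth and dopamine depletion during testing. Their own dopamine appears to activate D1, even after stable selection. The resulting neurites in vehicle wells could make us discard a useful compound.

1. Maintain cells in 10 µM haloperidol, preferably from transduction onward. It blocks D1 at this dose despite preferring D2. Use collagen I and RPMI containing glutamine, 10% horse serum and 5% fetal bovine serum.
2. Pilot the wash count and any reserpine pretreatment, aiming for healthy cells, little background and a strong agonist response.
3. Seed assay plates in haloperidol so that outgrowth does not begin overnight.
4. Wash thoroughly the next day, because residual antagonist makes compounds look less potent.
5. Add 10 µM reserpine to compound and vehicle wells for the entire assay. It depletes dopamine by blocking uptake into vesicles. Without it, spontaneous growth restarts.
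6. Add the compounds, with 10 µM SKF81297 in separate wells. This control should restore outgrowth within 48 hours, showing that a low baseline is not merely toxicity.
7. Image at 48–72 hours. Subtract neurite length per cell in reserpine plus vehicle from that in reserpine plus compound to isolate the compound's effect.
8. Verify the background in separate control wells. Untreated D1 cells should have more neurites than parental cells, and reserpine or SCH-23390, each alone at 10 µM, should suppress the difference. Suppression by SCH-23390 only suggests incomplete depletion or constitutive receptor activity.
9. Confirm the expected pathway. Restored growth should be inhibited by 10 µM U0126, which targets MEK, but not by 30 µM H89, which targets PKA.
10. Recommend compounds with reproducible responses on plates whose controls pass. Do not treat the results as a validated potency ranking. These conditions rest on single doses in one line, and dopamine's role is inferred from drug effects.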